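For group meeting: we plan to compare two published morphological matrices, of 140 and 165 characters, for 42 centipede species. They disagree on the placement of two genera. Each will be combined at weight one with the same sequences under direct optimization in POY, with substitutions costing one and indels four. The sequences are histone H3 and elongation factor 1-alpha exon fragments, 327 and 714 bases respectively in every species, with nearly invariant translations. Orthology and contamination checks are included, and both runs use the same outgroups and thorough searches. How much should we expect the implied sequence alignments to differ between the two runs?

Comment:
Morphology can reach our alignments by only one route. It changes which tree wins, the tree changes the reconstructed ancestral sequences, and those may change where insertions and deletions are cheapest. Our two matrices could well move the disputed genera, so the first steps are plausible. The last step, though, requires that gaps be worth buying on at least one of the trees.

Every H3 fragment has 327 bases and every elongation factor fragment has 714, so an insertion between two sequences needs a compensating deletion. That pair costs at least eight, and must save more than eight substitutions to win outright. With nearly invariant translations, sliding a stretch by one base throws well-matched first and second codon positions out of register, usually creating many more mismatches than it removes. Sliding by a whole codon costs twenty-four at four per base, and still misaligns conserved amino acids.

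Could saturated third positions tip the balance? Across centipedes they may be very noisy, and POY knows nothing about reading frames. But those differences are interleaved with conserved sites, so we have no long, scrambled stretch for a shift to rescue. Moving two genera will redistribute synonymous changes among branches while leaving them in the same columns.

We might also wonder whether equal lengths conceal real, offsetting indels, or whether an odd elongation factor copy has slipped in. The former should show as a run of altered amino acids, which we don't have, and the orthology checks address the latter. These are exon fragments, so variable introns offer no opening either. Shared outgroups and thorough searches leave little room for procedural differences.

We should therefore expect no difference, with both runs implying the same gap-free alignment of 327 and 714 columns, 1,041 in total. We can be very confident of that even if the trees disagree, and can run the comparison as planned, reading any topological difference as the effect of the morphological matrices on unchanged sequence homologies.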